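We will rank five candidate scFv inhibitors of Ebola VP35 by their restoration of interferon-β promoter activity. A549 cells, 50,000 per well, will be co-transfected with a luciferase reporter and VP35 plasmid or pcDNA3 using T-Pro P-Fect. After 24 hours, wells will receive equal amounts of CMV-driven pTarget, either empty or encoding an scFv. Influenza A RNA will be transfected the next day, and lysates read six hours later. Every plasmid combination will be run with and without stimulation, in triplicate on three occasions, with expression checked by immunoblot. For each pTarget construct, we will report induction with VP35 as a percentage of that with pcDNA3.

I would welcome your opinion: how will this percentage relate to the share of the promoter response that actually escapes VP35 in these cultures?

What matters most is whether your denominator represents the same cells, treated the same way, without VP35. A second DNA transfection could prime or blunt interferon signalling, and an scFv could burden the cells or affect the reporter. But each construct has its own pcDNA3 comparison with the same transfections and the same scFv, and unstimulated wells reveal basal shifts. General effects should therefore largely divide out. To mislead you, an effect would have to be substantial and selective for VP35 wells. The obvious candidate is reduced VP35 expression, which your immunoblots check, while empty pTarget shows how much suppression survives the extra transfection.

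Sequential delivery also means that some cells carrying reporter and VP35 will miss the scFv. That could appreciably limit rescue, but those cells really do remain suppressed, so it doesn't distort the escape occurring in these cultures. It would matter if you claimed to measure potency per scFv-expressing cell. The more important overlap is between reporter and VP35, and because they are delivered together, the light should come mostly from cells that received both.

I would expect the percentage to approximate the share of the reporter's promoter response that escapes VP35, with no large systematic bias in either direction. Calculate induction above the matching unstimulated level, so that complete suppression reads as zero. The empty pTarget value then gives the escape without an inhibitor, and increases towards 100% show restoration. You can rank the five scFvs on that basis, at the delivery and expression levels they achieve here.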